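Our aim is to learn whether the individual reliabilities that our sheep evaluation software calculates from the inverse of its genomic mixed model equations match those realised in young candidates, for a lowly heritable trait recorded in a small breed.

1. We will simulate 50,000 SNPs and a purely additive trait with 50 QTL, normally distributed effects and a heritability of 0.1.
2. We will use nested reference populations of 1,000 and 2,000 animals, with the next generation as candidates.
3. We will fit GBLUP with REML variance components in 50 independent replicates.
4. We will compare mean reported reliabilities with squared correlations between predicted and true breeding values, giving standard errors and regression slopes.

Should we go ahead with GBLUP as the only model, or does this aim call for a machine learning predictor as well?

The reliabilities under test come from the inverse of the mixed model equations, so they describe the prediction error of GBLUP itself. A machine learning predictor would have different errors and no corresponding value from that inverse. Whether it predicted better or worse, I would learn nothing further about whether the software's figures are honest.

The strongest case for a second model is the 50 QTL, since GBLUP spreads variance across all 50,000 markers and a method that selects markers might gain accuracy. That gain could be real even with few records, because normally distributed effects and unequal allele frequencies leave a handful of loci carrying much of the genetic variance. Would it change anything you need to decide? It would if you were choosing the most accurate way to rank candidates. Your aim, however, is to check the figures that the existing software reports, and GBLUP can be less accurate than a rival while stating its own reliability correctly. If the sparse architecture does make those figures too optimistic or too cautious, your comparison with true breeding values will show it directly.

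REML estimates will be noisy at a heritability of 0.1, but real users face that noise too, so it belongs in the test. Fifty independent replicates should separate a sizeable systematic gap from chance, and the regression slopes will reveal scaling errors that squared correlations hide.

I would go ahead as outlined, with GBLUP as the only model.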